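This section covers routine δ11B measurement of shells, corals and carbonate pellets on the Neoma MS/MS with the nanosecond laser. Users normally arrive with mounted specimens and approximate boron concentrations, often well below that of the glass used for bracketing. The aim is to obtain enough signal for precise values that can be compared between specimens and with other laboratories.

1. Choose the beam diameter on your lowest-boron specimen, so that none needs a larger one later.
2. Set the glass within 10 μm of it, with all other laser settings identical. Enlarging only the sample beam biases δ11B upwards here, despite the fall expected from plasma loading.
3. Keep that diameter for fast-ablating pellets, because matching width gives better accuracy than matching the mass removed.
4. Verify the settings with secondary carbonates, and rerun mismatched analyses. The rise is only sparsely characterised and varies with material, so no general correction exists.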